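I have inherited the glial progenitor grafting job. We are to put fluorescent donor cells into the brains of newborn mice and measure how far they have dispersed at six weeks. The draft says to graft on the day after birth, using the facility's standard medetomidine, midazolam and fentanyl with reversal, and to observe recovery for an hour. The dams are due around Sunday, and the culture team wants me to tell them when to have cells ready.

I need to settle the recipients' age first. The cargo is cells, but these are still newborn mice receiving a mixture that is lethal at standard doses during roughly their first two days. My hour of observation would look reassuring, because they would wake, and the deaths would come 12-24 hours later. I have no grounds to think a smaller dose or more nursing would save them.

So I will graft at 48-72 hours, counted from the latest time the last pup could have arrived. If delivery ends by 06:00 on Sunday, I want cells on Tuesday between noon and 18:00, at 54-60 hours. If the biology demands younger hosts, I must ask for approval to use a different anaesthetic.

The boundary is not precisely known, and grafting may bring its own risks. I will start with a few pups from a healthy litter, keep them warm, and compare their breathing, colour and milk spots with untreated siblings through the night and for at least 24 hours. Dispersal gets its own histological check.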